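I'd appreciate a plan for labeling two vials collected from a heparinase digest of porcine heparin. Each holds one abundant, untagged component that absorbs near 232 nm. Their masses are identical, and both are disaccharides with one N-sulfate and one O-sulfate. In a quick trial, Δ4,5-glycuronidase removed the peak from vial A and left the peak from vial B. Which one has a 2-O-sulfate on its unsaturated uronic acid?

The usual approach reads glycuronidase cleavage as a free 2-OH and resistance as 2-O-sulfation. Its weakness is that the enzyme can fail for other reasons. This happens often with 3-O-sulfated tetrasaccharides, which can resist even when the terminal 2-position is unsulfated. Those need a direct test with Δ4,5 2-O-sulfatase, backed by an untagged spectrum in which 2-O-sulfation moves the maximum near 232 nm down by about 2 nm.

Your compounds, however, are ordinary disaccharides. The two abundant heparin isomers of this composition carry their O-sulfate either at position 2 of the uronic acid or at position 6 of the glucosamine. The first is blocked and the second is a good substrate, so the usual reading applies. Document it as follows.

1. Take two equal aliquots from each vial and dilute them in the buffer recommended for your glycuronidase. Use an enzyme preparation free of sulfatase activity.

2. Add enzyme to one aliquot and the same volume of buffer to the other. The untreated tube accounts for dilution and handling losses.

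3. Include a known cleavable disaccharide to show that the enzyme works, and incubate all tubes together under the supplier's conditions.

4. Run each pair by the same LC method and integrate at 232 nm. Cleavage destroys the double bond responsible for that absorbance, so a susceptible peak disappears.

5. Calculate the fraction cleaved as 1 − (treated area / untreated area). A value near one indicates a free 2-OH. A value near zero, with the control digested, indicates 2-O-sulfation. For intermediate values, check fraction purity and incubation time.

6. Match retention times to commercial disaccharide standards as your routine identity check.

If this reproduces your first observation, label B as 2-O-sulfated and A as having a free 2-OH. You do not need the sulfatase or the spectral comparison for these vials.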